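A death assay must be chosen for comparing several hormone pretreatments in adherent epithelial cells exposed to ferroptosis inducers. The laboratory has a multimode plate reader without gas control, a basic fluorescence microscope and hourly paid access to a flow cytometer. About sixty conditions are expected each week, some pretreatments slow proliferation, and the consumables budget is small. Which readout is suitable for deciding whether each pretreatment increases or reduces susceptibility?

Use a membrane-impermeant DNA dye, such as SYTOX Green or the cheaper propidium iodide, on the plate reader, and normalise each well to its own signal after detergent lysis. This estimates the dead fraction, whereas ATP, MTT, resazurin and crystal violet confuse slower growth with killing.

- Seed black, clear-bottom 96-well plates in triplicate, aiming for 50 to 70% confluence at induction. Adjust seeding for pretreatments that slow growth, because crowding protects against ferroptosis.
- Add the inducer with about 0.5 µM SYTOX Green or 5 µg/mL propidium iodide, preferably in phenol red-free medium. Avoid washes, which remove dead cells.
- Keep plates in the incubator and read briefly, from below if possible, at roughly 0, 8, 16 and 24 hours.
- Add Triton X-100 to 0.1 to 0.2% and reread at plateau, usually after 30 to 60 minutes. Subtract cell-free blanks and divide each reading by this maximum. Earlier fractions are approximate if cells keep dividing.
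- Include each pretreatment alone and a rescue with 1 µM ferrostatin-1.

Choose inducer doses around half-maximal killing so that shifts in either direction show, and compare three independent runs. Check the direction at each time, since in some cells a glucocorticoid can increase erastin killing early yet leave fewer dead than vehicle later. Check the first plate under the microscope to confirm that signal tracks stained cells.

If the signal is weak, use LDH release with lysis controls for each pretreatment. Save flow cytometry for confirming key hits, collecting the floating cells too.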